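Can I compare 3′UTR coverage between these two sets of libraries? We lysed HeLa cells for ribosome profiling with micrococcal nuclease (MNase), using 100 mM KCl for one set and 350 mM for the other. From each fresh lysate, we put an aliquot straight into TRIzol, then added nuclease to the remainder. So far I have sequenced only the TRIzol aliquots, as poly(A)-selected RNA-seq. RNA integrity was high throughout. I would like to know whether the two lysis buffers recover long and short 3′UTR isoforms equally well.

Yes. Salt complicates this comparison in MNase footprints, where 3′UTR fragments withstand high salt but are readily digested away. Their share can therefore be higher at 350 mM than at 100 mM, and lower after heavier digestion. Laboratories report mixed results, so check that on split lysate before comparing your footprints.

Your sequenced aliquots, however, never met the nuclease. Run the usual isoform analysis: for each gene, divide mean coverage in the extended 3′UTR by mean coverage in the shared region, then compare that ratio between buffers across replicates.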